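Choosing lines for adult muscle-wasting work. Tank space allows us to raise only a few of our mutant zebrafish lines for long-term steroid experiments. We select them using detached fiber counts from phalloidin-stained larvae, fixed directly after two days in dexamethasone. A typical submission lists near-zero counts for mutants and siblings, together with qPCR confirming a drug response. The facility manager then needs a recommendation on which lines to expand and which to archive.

1. Postpone the decision. Sedentary larvae can keep fragile fibers attached, probably because they barely load them, so these counts could lead you to archive your most susceptible line.
2. Pilot a final hour at 39 °C, which stimulates swimming. The evidence for this setting is narrow, so verify mild damage in dosed wild types and little in vehicle controls. Reduce the time if larvae die.
3. Repeat each line with drug and vehicle, both heated and at 28.5 °C, to separate the two effects. Use at least 20 larvae per group across three independent experiments.
4. Withhold tricaine until heating ends, then fix promptly. The larvae must be able to swim during the challenge.
5. Watch their activity, because a sluggish line can appear protected.
6. Count detachments blind to avoid bias. Compare classes of 0, 1–6, and 7 or more by chi-square test, or an exact test if counts are sparse.
7. Expand lines whose excess detachment under heat depends on dexamethasone. Damage in heated vehicle mutants reveals fragility that exists without the steroid.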